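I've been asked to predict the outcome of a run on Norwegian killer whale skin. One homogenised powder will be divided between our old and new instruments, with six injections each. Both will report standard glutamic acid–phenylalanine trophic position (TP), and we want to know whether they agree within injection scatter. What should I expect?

These constants come from other organisms, and an oversized step undercounts levels. In this skin, the shortfall is about two. For an ecological estimate I'd use proline, TP = 1 + (Pro − Phe − 3.1)/4.5, checking it against known diets because labs report mixed results.

But that bias matters only if I interpret the number as diet. Both instruments receive the same powder and use the same equation. The offset cancels, and the divisor scales their difference and their scatter equally, so it cannot change whether they agree.

I'll keep the standard calculation. If both instruments are sound, I expect matching values near 2, and I'll report their difference alongside the scatter.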